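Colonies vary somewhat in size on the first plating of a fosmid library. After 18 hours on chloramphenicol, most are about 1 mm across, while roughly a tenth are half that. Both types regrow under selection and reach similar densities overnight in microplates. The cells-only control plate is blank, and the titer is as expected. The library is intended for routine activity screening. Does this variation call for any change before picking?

No, go ahead and pick. A modest spread in colony size is normal on the first plating of a fosmid library. Cells recover from infection and begin growing at different times, and some inserts impose a slight burden. Your blank control, expected titer and comparable regrowth under selection all indicate a healthy library.

Pick both sizes, roughly in the proportions in which they appear. Taking only the large colonies could bias the library against inserts that are expressed in E. coli, which are the ones an activity screen can find. If the small ones are awkward to pick or fall below a robot's size threshold, give the plates another two to four hours at 37 °C, provided the colonies remain well separated.

Grow the picks overnight in LB with your usual chloramphenicol concentration, typically 12.5 µg/mL. Add glycerol to 15 to 20%, and store them at -80 °C as a master set and a working copy. A few uninoculated wells per plate make a useful check on carryover. If you are using a copy-control vector, leave the inducer out of these stocks and add it only to the screening cultures or assay plates, because inserts are most stable at single copy.

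Screen from the working copy, and include an empty-vector or known inactive clone, plus a positive control if you have one. Growth differences can widen after induction, so judge halos relative to colony size, or liquid assay signals relative to culture density. Restreak and retest any hits as you normally would. There is no need to track the small colonies separately.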